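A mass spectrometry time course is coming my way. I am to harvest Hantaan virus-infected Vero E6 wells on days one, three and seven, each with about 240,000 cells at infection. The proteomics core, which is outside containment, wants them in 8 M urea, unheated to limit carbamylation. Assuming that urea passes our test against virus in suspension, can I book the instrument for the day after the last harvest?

I can't book it on that evidence. Like unheated 1% SDS, 8 M urea can inactivate free hantavirus yet fail on infected cells. The reason is unsettled, and being a powerful denaturant guarantees nothing.

My first candidate will be 0.5% NP-40 substitute, at 100 µl per aspirated well for 30 minutes at room temperature, which leaves this virus undetectable in such monolayers. Detergent interferes with mass spectrometry, though, so I must ask the core to try its cleanup on uninfected extracts.

Whichever buffer we agree on gets tested exactly as used, in triplicate, on the time point with the heaviest infected load. I'll dilute the reagent about 25,000-fold through two rounds of 100-kDa ultrafiltration, give the retained material 7–9 days on fresh cells, assay the supernatant for immuno-plaques, and passage the negatives. Infected cells treated with PBS must yield virus. So must lightly spiked, processed uninfected lysate, since leftover reagent might suppress growth. Any virus from a treated well means rejection.

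The booking waits until our buffer passes and biosafety approves it.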